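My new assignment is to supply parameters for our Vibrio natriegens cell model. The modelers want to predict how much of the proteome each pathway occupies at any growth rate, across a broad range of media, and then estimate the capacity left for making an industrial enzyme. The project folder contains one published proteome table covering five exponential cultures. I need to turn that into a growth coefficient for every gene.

Their capacity estimate inherits my slopes, and one table could give many the wrong sign, distorting whole pathways. I'll look for every wild-type, steady-state dataset spanning at least twofold in growth rate, fit ln(copy fraction) against growth rate within each, and average each gene's slopes using inverse squared standard errors as weights. Rebuilding from random subsets of conditions at increasing sizes will show whether the pathway trends are still sharpening. If they are, noise probably still weakens them. If this table is all that exists, I'll mark the coefficients as tentative.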